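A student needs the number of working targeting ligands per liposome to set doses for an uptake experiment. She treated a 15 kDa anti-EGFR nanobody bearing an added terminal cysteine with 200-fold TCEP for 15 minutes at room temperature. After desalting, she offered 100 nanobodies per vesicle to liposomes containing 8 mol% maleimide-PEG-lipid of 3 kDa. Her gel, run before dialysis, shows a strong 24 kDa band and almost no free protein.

Question 1. Can she assume 100 working ligands per liposome?

She cannot yet. About 100 are attached, but anchors per protein equal (conjugate mass − free protein mass) / lipid mass, here (24 − 15) / 3 = 3. The terminal cysteine explains only one. TCEP probably opened the buried disulfide and supplied two more thiols, so the protein may be misoriented or unfolded.

Question 2. How should she make a batch suitable for dosing?

She should cut the reduction to 5 minutes at room temperature, or use 15 minutes on ice, and desalt immediately. Her liposomes should contain 4 mol% each of maleimide-PEG-lipid and methoxy-PEG-lipid. Running the quenched, undialyzed product beside the old batch and free nanobody, she should look for a dominant 18 kDa band with little uncoupled protein.

Question 3. What number can she then report?

She can estimate singly anchored ligands as 100 × the fraction coupled × the share of conjugate at 18 kDa. Gel counts are inferences, and extra anchors have not been proven to impair binding. Calling the ligands functional requires testing receptor-positive and receptor-negative cells, with free nanobody as a competitor.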